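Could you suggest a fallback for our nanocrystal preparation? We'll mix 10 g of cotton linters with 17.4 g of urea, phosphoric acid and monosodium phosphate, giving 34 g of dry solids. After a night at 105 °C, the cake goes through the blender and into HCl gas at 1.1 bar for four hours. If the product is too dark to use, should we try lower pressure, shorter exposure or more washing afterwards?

All three options act at or after the point where trouble would show, but your solid arrives there unpurified from an earlier reaction. If that reaction is unfinished, its leftovers come along, and the next step appears faulty merely because it reveals them.

A night in the oven removes water but probably leaves most of your urea. You could spend weeks softening the hydrolysis while feeding it the same unsuitable cake. Undercured material blackens almost instantly in room-temperature HCl gas, even if dry and white, so a shorter exposure won't help. The change is also irreversible, which rules out washing afterwards. The likely culprit is urea or something formed from it.

Make a fresh batch and change the cure. Allow about three days at 105 °C in a ventilated oven, weighing morning and evening. Your 34 g of solids should approach 17 g, perhaps slightly more with retained ammonia. Keep heating after the linear loss ends, near 36 hours, and stop when the weights have almost settled. Blend, allow about 6% moisture uptake, and try a spoonful in the gas. If it darkens only slightly, run the rest at your original pressure and time.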